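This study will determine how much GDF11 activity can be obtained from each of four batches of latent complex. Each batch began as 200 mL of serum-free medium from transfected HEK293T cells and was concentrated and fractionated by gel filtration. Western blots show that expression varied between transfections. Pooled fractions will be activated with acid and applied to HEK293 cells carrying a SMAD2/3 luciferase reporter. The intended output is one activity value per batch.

Conventional analysis would interpolate each activated batch on a standard curve, which can overstate GDF11 because the reporter also detects TGFβ and activins. A latent host factor in the pool would appear only after acid and would rise with dose, so neither an untreated control nor a titration would expose it. Evidence on this background is limited and its source is unknown. We will therefore measure it in every batch, particularly those with weak expression.

**Primary outcome.** We will report GASP1-sensitive activity in mature GDF11 equivalents. This does not represent released mass, since prodomain-bound ligand can be active. The standard must be GDF11, because GASP1 also blocks GDF8 and their potencies in these cells can differ roughly sixfold.

**Materials.** For each batch, 200 mL of empty-vector medium will undergo identical fractionation, pooling and concentration. Batch, mock and buffer will spend one hour at pH 2.5 before neutralization, with untreated aliquots retained.

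**Measurement.** All materials will be tested below saturation, in dilution series with and without 100 nM GASP1. A plate will be accepted only if GASP1 silences a comparable dose of standard.

**Calculation.** Because luminescence is nonlinear in dose, responses will be converted to concentrations before this formula is applied:

Specific activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

**Validity.** We will test the assumed additivity through agreement across dilutions and recovery of standard added to activated mock. The signal remaining under GASP1 should resemble that mock. Mock activity absent from treated buffer will be attributed to material from the medium. Batches dominated by background will be purified further before receiving a value.

**Confirmation.** Unacidified complex will be added to reporter cells transfected the previous day with the tolloid protease TLL2, alongside mock, GASP1 and no-TLL2 controls. Protease-dependent, GASP1-sensitive signaling will support the assignment to GDF11. Numerical agreement is not required, since the two routes may activate with different efficiencies.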